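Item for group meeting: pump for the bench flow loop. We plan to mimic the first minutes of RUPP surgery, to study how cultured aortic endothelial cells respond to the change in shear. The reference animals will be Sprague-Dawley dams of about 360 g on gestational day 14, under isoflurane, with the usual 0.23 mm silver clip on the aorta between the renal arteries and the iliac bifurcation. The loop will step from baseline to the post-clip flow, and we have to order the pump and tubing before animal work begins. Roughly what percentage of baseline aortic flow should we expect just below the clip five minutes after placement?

The figure usually attached to RUPP is a reduction of about 40%, which tempts me to answer 60% of baseline. But that figure describes perfusion pressure in the established model. It need not describe aortic flow five minutes after clipping, before collateral vessels have enlarged or the wall has remodeled.

What does the clip actually leave open? The aorta here is roughly 1.5 mm across, and the clip flattens it into a slit. The 0.23 mm gap must also contain two thicknesses of vessel wall. If each is around 0.07 to 0.1 mm, only about 0.03 to 0.09 mm remains for blood. Across a flattened width of a little over 2 mm, that is a loss of roughly 90% or more of the lumen.

Flow through a slit scales with the cube of its height. Taking a height of 0.05 mm, a clip length of 1.5 mm and a pressure drop of 60 mmHg, I get about 2 mL per minute, against a plausible baseline of 10 to 20. A slightly thinner wall could raise that severalfold, while a thicker one could nearly stop it.

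Could compensation rescue the flow? Isoflurane tends to lower the driving pressure and blunt reflexes. Downstream dilation helps little once the clip is the dominant resistance, and existing collaterals may keep the hindquarters alive while contributing little to flow immediately below the clip.

My estimate is therefore about 15% of baseline, with a plausible range from nearly zero to 40%. I am fairly confident that the drop will be deeper than the familiar figure suggests, but much less sure of its exact size. I would order a pump and tubing that can step from baseline to a few percent of it and run steadily there, then fix the final setting with a flow probe in the first dams.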